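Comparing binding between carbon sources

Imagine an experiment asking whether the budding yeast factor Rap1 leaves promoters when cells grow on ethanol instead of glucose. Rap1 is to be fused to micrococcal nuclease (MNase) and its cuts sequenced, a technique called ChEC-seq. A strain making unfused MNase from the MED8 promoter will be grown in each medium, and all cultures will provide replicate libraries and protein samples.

Most analysts would divide the fusion signal by the control from the same medium. Yet controls can move. In budding yeast, deleting the Mediator subunit Med16 increases this control's signal. An effect of ethanol is not established, but a similar increase, unshared by the fusion, would resemble Rap1 departure.

First compare control counts per million across media in the scored windows, and compare fusion levels by western blot. If both hold steady, divide as usual. If fusion abundance changes, cutting alone cannot establish altered recruitment.

If only the control moves, also try log2(U/T) within each library, where U covers the 500 bp before the transcription start and T the 500 bp centered on the transcript's end. Gene ends must be unbound and comparably accessible, with control ratios low and alike and the glucose fusion ratio clearly higher.

Students often ask, "Does anyone know why the Med16 control goes up?" The cause is unsettled. The mutant contains more free enzyme, which may explain it, and more open chromatin may contribute. Whichever applies, when the control alone shifts, report gene-set changes shared by both ratios and resolve conflicts by chromatin immunoprecipitation.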